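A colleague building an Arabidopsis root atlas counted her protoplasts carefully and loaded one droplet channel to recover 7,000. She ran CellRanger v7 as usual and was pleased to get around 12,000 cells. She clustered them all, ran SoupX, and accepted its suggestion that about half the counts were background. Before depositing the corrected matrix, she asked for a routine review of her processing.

The matrix should wait until the 5,000 extra cells are explained. They may be empty droplets or broken protoplasts. Such barcodes contain mostly ambient RNA, and treating them as cells can multiply SoupX's estimate. Whole cells commonly show 0–10%, so removing half the counts probably removed real expression.

She should look for a separate low peak in a histogram of log UMIs. If there is one, she should repeat `cellranger count` with `--force-cells=8400`, which allows 20% over her target. The aim is a smaller but still visible peak. Losing it entirely could mean losing intact protoplasts, and calls for a larger number.

She should then place a threshold at this library's trough, cluster provisionally, and drop the barcodes beneath it, sparing any group with distinctive markers. After reclustering, she can rerun `autoEstCont` using the retained counts, new clusters and untrimmed raw matrix.

Support for this remedy comes from a single animal tissue, so she should try a few nearby caps and apply `adjustCounts` only once the estimate holds steady.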